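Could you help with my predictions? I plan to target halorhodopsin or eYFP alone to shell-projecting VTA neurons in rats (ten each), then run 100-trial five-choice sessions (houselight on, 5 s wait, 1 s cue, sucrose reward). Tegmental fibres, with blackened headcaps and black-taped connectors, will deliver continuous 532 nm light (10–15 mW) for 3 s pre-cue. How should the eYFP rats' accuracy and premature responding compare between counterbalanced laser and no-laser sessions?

Halorhodopsin is a light-driven chloride pump that hyperpolarises the neurons expressing it. eYFP only fluoresces, so your control rats receive the surgery, virus, tether and light without the means of inhibition. For the laser to change their behaviour, it would have to act by some other route.

In a visual task, the natural one to consider is escaping light. Rats see 532 nm well, and a glow beginning 3 s before the cue could distract them or act as a timing signal, shifting accuracy or premature responses. That would need a noticeable amount of light to reach their eyes, however. The fibre tips lie deep in the midbrain, where tissue scatters and absorbs most green light within a millimetre or two. The main escape points are the connectors and headcap, both of which you have blacked out. With the houselight on, any faint residual glow will also have little contrast, and the laser period precedes the cue you want them to detect. Leakage is therefore unlikely to affect performance.

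Predict essentially the same accuracy and premature responding in the eYFP rats' laser and no-laser sessions. Individual rats will vary from day to day, particularly in premature responses, but counterbalancing keeps practice and order effects from favouring either condition. Their within-rat differences should scatter around zero, giving you the baseline for testing an effect of inhibition as a group-by-laser interaction.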